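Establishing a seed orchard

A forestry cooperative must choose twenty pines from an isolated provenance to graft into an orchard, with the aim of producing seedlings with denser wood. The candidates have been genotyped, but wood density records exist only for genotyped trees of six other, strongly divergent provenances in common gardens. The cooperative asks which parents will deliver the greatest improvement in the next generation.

Gain depends on ranking accuracy within the unmeasured provenance. Select on genomic BLUP values from a model covering all trees, with an intercept as its sole fixed effect. A fixed provenance factor discards useful genetic contrasts and usually reduces accuracy, while fixed principal components occasionally reduce it drastically. Random cross-validation conceals both losses because every tested provenance remains in training. Since published experience is mixed, check before grafting: exclude each measured provenance in turn, score predictions within it, examine mean and worst losses, and accept extra terms only for consistent gains.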